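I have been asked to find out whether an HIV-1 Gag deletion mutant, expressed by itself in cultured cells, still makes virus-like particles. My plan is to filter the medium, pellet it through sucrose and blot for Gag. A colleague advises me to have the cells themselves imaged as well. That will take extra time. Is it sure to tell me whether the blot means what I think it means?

Yes, provided my full-length control forms spheres, electron microscopy of the cells will show whether the band comes with normal assembly. Without it, I would know only that Gag leaves the cells in a form that sediments. HIV-1 Gag missing the capsid N-terminal domain, expressed alone in HEK293T cells, gives a band visible by Coomassie while the cells show dense membrane patches and no recognizable particles. The gel would lead me to call that domain dispensable. For several other mutants the band and the images agree, so I have to look to learn which kind mine is.

1. I will transfect the mutant, full-length Gag and empty vector in parallel.
2. At 48 hours, I will harvest the medium for pelleting and fix those same cells in 2.5% glutaraldehyde. I must do this even if I expect normal release, because a convincing band is exactly what would fool me.
3. I will have 60–80 nm sections cut and view them at 50,000×.
4. I will check the full-length sample first for spheres about 100 nm across. If there are none, I will start again.
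5. I will then put the mutant's images beside its blot.

The sections can expose a mismatch, but they won't explain one. Aggregated Gag riding out on bits of membrane is only a guess, as is the budding of irregular particles that sections miss. So before writing that no particles are released, I will resuspend mutant and full-length pellets without detergent and image them too. Irregular Gag-lined vesicles would not settle their origin, since both budding and resealing can make them.

If the band comes with round buds and free particles, I will say that the mutant forms virus-like particles. If it comes with patches alone, I will report pelletable Gag with abnormal assembly in my cells.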